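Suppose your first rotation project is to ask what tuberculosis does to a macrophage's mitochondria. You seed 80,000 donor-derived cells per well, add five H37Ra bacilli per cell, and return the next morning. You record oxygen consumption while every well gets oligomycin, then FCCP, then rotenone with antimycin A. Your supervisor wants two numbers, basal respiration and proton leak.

You would normally subtract the last plateau. But in cells this infected, giving FCCP first can push that plateau higher than where you started. Subtract it, and your mitochondria apparently make oxygen! Even a smaller rise exaggerates suppression.

So run it again, giving each condition twin wells with solvent instead of FCCP. Average their lowest readings after the final injection. Take that away from the last baseline for basal respiration, and from the oligomycin low point for leak. This rests on slim evidence, so overlay the twins' traces and see whether their endings differ.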